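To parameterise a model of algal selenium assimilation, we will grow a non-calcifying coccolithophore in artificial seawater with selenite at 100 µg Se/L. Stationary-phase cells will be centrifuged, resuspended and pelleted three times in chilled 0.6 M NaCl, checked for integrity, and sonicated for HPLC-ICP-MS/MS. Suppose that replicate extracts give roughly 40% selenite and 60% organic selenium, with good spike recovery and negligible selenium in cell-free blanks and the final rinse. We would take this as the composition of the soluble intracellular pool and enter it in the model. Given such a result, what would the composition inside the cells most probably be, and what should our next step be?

Does the measurement describe the extract correctly? Probably. Good spike recovery argues against major loss or conversion of the species added. Clean blanks argue against reagent contamination. Intact cells make leakage during washing a small concern. Sonication could oxidise some labile reduced selenium, but I would not make that my first explanation for so much selenite.

Did everything in the extract come from inside the cells? The pellet also contains cell surfaces, organic coatings and any attached precipitate. There are no coccoliths, but a dense culture raises the pH and can deposit minerals that a cell-free blank never forms. Selenite binds strongly to iron oxyhydroxides and can associate with carbonates and surface material.

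Would three saline washes remove it? They remove dissolved medium, but chloride competes poorly with specifically bound selenite. A clean final rinse shows only that no more comes off in NaCl. Sonication then breaks up those surfaces in a different solution, where bound selenite may be released. It would look intracellular, and every listed check would still pass.

Is a large internal selenite pool plausible anyway? I doubt it. Selenite reacts readily with glutathione and other thiols, which are abundant in living cells. I expect it to be reduced soon after uptake. At this generous external dose, a small bound fraction could rival the true soluble pool.

So I think the soluble pool inside is most probably dominated by organic selenium, well above 60%, with little free selenite. I am moderately confident of that direction, but these data cannot fix a number.

I would hold the 40:60 ratio out of the model. Next, split one harvest between your usual wash and an isotonic wash containing phosphate to displace bound selenite. Confirm integrity again, and speciate both washes and extracts. If selenite moves into the wash while organic selenium per cell stays constant, exclude that share as extracellular.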